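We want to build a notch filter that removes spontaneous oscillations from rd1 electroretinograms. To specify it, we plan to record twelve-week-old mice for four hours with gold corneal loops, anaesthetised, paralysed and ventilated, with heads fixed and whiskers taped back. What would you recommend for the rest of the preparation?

Movement is the usual concern, but paralysis and head fixation largely dispose of it.

Think instead about any substance that reaches the active tissue in every animal, since it can reset a biological rate without visible harm. Certain fluorescent actin labels, for example, change the speed of the migrating fly cells they are meant to track.

Your anaesthetic is such a substance. Urethane would suit the session length, but would leave you with a notch too low and too thin.

It shifts the peak to 7–8 Hz and shrinks its width to around 1 Hz, through an unknown mechanism. Ketamine/xylazine gives 10–15 Hz, in line with isolated retina, and about 5 Hz of width, even with paralysis. Use 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. Establish a schedule of 10% ketamine top-ups without paralysis, then monitor heart rate and supplement at any arousal. Start with a notch at 11–13 Hz, at least 5 Hz wide, and make it tunable, as these figures rest on few animals.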